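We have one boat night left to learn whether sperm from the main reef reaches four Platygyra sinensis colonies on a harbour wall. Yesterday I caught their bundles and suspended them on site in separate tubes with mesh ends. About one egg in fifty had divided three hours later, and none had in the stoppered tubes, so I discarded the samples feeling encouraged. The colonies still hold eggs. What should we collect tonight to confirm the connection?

Collect larvae and adult tissue for genotyping. Platygyra can self, and that could explain every embryo yesterday despite the negative controls.

Sample the four mothers and gravid potential mates, noting spawning times. Keep families separate, each with a stoppered control and washed, sperm-free eggs for parthenogenesis. Stage everything at three and six hours, since limited evidence suggests that selfing can begin hours late.

Separate embryos by the four-cell stage, rear them for about 36 hours, and genotype them alongside the adults at several hundred filtered SNPs. Use two paternity programs checked against known crosses, allowing for the mother as father, genotyping error and unsampled fathers. Selfed larvae show only maternal alleles and roughly half her heterozygosity, while clones keep nearly all. Foreign alleles indicate outcrossing, but your connection requires a father beyond the wall.

Multiply total fertilisation by the share of larvae outcrossed. Zero among n puts that share below roughly 3/n at 95% confidence, optimistically so with four mothers. Yesterday's 2% remains only a ceiling on outcrossing.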